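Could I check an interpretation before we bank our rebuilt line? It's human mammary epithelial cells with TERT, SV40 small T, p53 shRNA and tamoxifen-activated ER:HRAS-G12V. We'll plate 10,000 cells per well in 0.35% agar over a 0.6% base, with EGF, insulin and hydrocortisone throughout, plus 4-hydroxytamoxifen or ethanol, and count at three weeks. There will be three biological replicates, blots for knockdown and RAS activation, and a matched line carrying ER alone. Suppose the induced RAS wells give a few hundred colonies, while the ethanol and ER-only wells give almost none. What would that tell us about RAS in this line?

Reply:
The induced wells receive 4-hydroxytamoxifen as well as active RAS, and in mammary cells an estrogen receptor ligand could have effects of its own. Your ER-only line, given the same drug, deals with that. If the drug or the liganded ER domain were enough to support growth in agar, those wells would have colonies too. The two lines could also have diverged through integration sites or selection, but the ethanol wells contain the very same RAS population, and they stay nearly empty.

The medium deserves a thought because EGF and insulin already stimulate endogenous RAS and PI3K signalling. They are present in every well, though, so they cannot explain the contrast. They may cooperate with the oncogene, which simply makes them part of the conditions under which your conclusion holds. Likewise, any leak from the uninduced fusion would evidently be too weak to produce many colonies.

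A few hundred colonies from 10,000 cells means that only a few percent responded, so could these be unusual cells with an extra change, such as p16 silencing? Some might be, since you haven't directly disabled RB. However, that efficiency is ordinary for transformed epithelial cells in agar, and even a specially permissive subset would still have needed induction to grow. Hundreds against almost none, across three replicates with the blots confirming knockdown and activation, would also be far beyond counting error.

I would read that result, with high confidence, as showing that activating HRAS-G12V drives anchorage-independent growth in this line. In your medium, TERT, small T and p53 knockdown are not enough for appreciable colony formation, and switching on RAS supplies what is missing. That is the standard in vitro evidence of transformation, and it applies to RAS acting in this engineered background, with tumour formation being a separate question you needn't answer for banking. Run the assay as designed and, if the counts come out that way, bank the line.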